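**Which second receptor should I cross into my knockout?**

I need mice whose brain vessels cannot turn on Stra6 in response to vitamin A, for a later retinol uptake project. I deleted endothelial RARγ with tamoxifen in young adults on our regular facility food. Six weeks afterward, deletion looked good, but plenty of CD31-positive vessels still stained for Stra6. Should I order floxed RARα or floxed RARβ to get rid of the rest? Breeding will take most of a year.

**Best answer**

You may need neither. Your food induced Stra6 long before tamoxifen, and that expression can hang around for weeks without a second receptor being responsible. Waiting longer will not reliably settle it. Before buying anything, find out whether Stra6 can come on once RARγ is already gone.

Put your next pregnant dams on vitamin A-free food at embryonic day 14 and wean the pups onto it, watching their health. Give both genotypes tamoxifen at four weeks (2 mg intraperitoneally daily for three days). At five weeks, supply a matched diet with 14,000 IU/kg vitamin A, leaving some of each genotype depleted. Collect a week later.

Score strongly stained vessel length as a percentage of CD31-positive length, and record weak staining separately. Check that depleted mice are low and refed controls match continuously supplemented ones. Then divide the knockout's refed-minus-depleted difference by the control's.

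A ratio near zero means your current line already blocks induction, so use this schedule for the uptake project. Substantial induction despite verified deletion would justify considering another cross. Keep your present cohort as evidence about maintenance, which might have different requirements.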